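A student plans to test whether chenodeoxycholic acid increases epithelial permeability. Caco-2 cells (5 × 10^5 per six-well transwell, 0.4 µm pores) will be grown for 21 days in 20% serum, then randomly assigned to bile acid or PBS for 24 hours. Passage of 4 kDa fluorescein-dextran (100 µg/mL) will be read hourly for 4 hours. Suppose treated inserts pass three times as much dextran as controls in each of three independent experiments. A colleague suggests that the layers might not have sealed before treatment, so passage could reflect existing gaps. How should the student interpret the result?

Let's follow the dextran from the upper chamber to the plate reader. We add the same 100 µg/mL to every insert. At 4 kDa it is hydrophilic, so it crosses mainly between cells or through holes in the layer. Cells take up a little and some clings to plastic, but these losses are small, and 0.4 µm pores readily pass it. Once it is below, we remove some with each hourly sample, which we correct for equally in both groups.

Now suppose the colleague is right and some gaps were there beforehand. Because we assigned the inserts randomly after growth, those gaps should add passage to both groups. If a sealed control passes one unit and a treated layer passes five, adding one unit of leak gives two and six. Shared leak tends to shrink the ratio. To create a threefold difference, the leakiest inserts would have to land in the treated group in all three experiments, which is unlikely. Also, 21 days is normally ample for Caco-2 cells to seal at this seeding density.

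Could the label turn into something misleading along the way? Free fluorescein would cross more easily, but both groups share one stock, and appreciable cleavage in four hours is unlikely. Fluorescein's brightness depends on pH, but tripling it would take a substantial shift, which bile acid is unlikely to cause in a buffered receiving chamber. So more fluorescence means more dextran got through.

We should therefore conclude that chenodeoxycholic acid increased the layers' permeability to 4 kDa dextran about threefold at this dose and exposure. Pre-existing gaps do not explain the difference. A resistance reading before treatment would document how tight the starting barrier was, but the comparison stands without it. If we also want to distinguish loosened junctions from cell injury, we would add a viability assay and junction staining.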